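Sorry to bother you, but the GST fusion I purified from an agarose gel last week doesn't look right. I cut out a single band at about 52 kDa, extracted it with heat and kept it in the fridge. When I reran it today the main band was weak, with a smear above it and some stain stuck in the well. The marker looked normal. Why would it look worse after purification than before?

Your protein has most likely aggregated. Heating unfolds GST fusions, and a week in the fridge gives them time to clump and form disulfide bonds. That moves protein out of the 52 kDa band into the smear and the well. Degradation would mainly give bands below it, and the normal marker suggests the gel was fine.

The other candidate is carried-over agarose, which melts during extraction, resets in the cold and traps protein in the well. Check whether the cold sample is viscous or contains soft, clear lumps.

To tell these apart, mix the tube well and take three aliquots without spinning. Prepare one as before, one in SDS sample buffer with fresh 100 mM DTT at 70 °C for 10 minutes, and one with the same DTT plus 6 to 8 M urea at room temperature for 30 minutes. Don't heat the urea, because it modifies proteins. Run them beside your starting material if you have any. Recovery with DTT points to disulfides, while recovery only with urea points to noncovalent aggregates. If you see jelly, remelt a little in sample buffer and load it warm. If nothing restores the band, start again.

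Next time, avoid melting the slice. Freeze it, crush it and spin the liquid out through a 0.45 µm filter, or electroelute it. Include 1 to 5 mM DTT, plus 0.1% SDS if denatured protein is acceptable. If you do melt it in NaI for a silica column, add fresh 1% DTT first and heat only until it dissolves, since oxidation during heating may crosslink the protein. Run a little immediately and freeze the rest in aliquots at −80 °C, so you can separate extraction damage from storage damage.

If you need active protein, I wouldn't try to rescue this batch. Purify fresh soluble lysate on glutathione resin, eluting with 10 mM reduced glutathione in 50 mM Tris. Check that the pH is 8 after adding the glutathione, as it acidifies the buffer.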